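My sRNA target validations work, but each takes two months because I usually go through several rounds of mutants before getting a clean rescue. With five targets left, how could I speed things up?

Run your rounds in parallel. Design three mutant pairs per target and build them all at once, ideally as synthetic fragments cloned by Golden Gate or Gibson assembly. The extra DNA usually costs much less than another round, and a batch should take three to four weeks.

First check whether the targets share a seed region on the same sRNA. If so, an sRNA mutant that has already rescued cleanly may serve for several, leaving only the reporters to make.

For new designs, swap two or three central G-C pairs, avoiding the ribosome-binding site, start codon, Hfq-binding sites and terminator. Screen all four combinations with IntaRNA and each RNA with RNAfold, discarding any that refold or pair in a shifted register. Also mask the top site and search the leader and early coding region again, since the same seed sometimes pairs at two sites and rescue may need both repaired. If you find a plausible second match, include reporters compensated at each site and at both in the same batch. Let your past failures guide you: mismatches that still repressed call for more changes or a second-site search, dim reporters for different positions, and inactive sRNAs for a stability check.

While the DNA is being made, confirm that all five wild-type fusions respond. Then screen everything in 96-well plates, and save full replication for the best pair per target. Accept a reproducible partial rescue if it clearly beats both mismatches.

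If a target defeats all three designs, map the pairing by in vitro structure probing before making more mutants, as the prediction may be wrong or incomplete.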